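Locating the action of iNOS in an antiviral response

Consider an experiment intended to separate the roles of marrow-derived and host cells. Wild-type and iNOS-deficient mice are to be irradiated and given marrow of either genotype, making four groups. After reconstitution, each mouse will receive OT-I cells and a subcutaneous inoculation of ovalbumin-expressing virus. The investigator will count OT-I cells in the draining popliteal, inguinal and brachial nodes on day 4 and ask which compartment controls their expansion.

It is tempting to conclude that a low count marks the compartment where iNOS supports proliferation. However, a chimera can acquire a defect absent from the intact knockout. Deficient hosts given wild-type marrow fail to trap lymphocytes, so their nodes do not swell normally, and they contain far fewer specific cells than all-wild-type chimeras. Intact knockouts instead have about twice the wild-type number on day 4. The shortfall might reflect poor recruitment or weak priming.

Include uninfected animals in all four groups, and count total cells from the same six nodes in every mouse. For each group, calculate:

Swelling = total node cells in infected mice ÷ total node cells in uninfected mice

Compare hosts irradiated together and given the same marrow. Where knockout hosts swell clearly less, record the host contribution as unresolved.

Next, compare each effect's direction with that in unirradiated knockouts. This step is needed even when nodes swell, since wild-type hosts given deficient marrow trap lymphocytes and still have strongly reduced specific responses. Assign an effect on expansion to a compartment only when both comparisons support it.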